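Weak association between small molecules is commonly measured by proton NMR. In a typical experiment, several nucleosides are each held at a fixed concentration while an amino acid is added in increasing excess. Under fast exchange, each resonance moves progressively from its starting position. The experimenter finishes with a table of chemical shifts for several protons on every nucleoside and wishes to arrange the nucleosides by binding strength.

Selecting one resonance per compound is unsafe, because apparent dissociation constants can vary enough within a molecule to invert the order. An unfiltered mean is also unreliable, as small or nearly linear shifts often yield extreme estimates. Proceed as follows.

1. Diagnose each resolved, nonexchanging proton by fitting δ = δ₀ + Δδmax·L/(Kd + L), where L is the titrant concentration, δ₀ the free shift and Δδmax the limiting change. Straight lines supply no rankable Kd.

2. If the estimates agree, apart from those based on small or nearly linear shifts, fit the molecule's curves simultaneously with one Kd and individual δ₀ and Δδmax values. Larger shifts then carry more influence. Rank this constant, giving the per-proton spread and replicate or bootstrap intervals.

3. If large, saturating shifts conflict, report each proton's apparent Kd. Investigate pH changes, metal binding, reference drift and multiple occupancy.

4. Recompute the ranking without each proton in turn. Describe any order that changes as probe-dependent, and identify the responsible proton.

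Evidence for pooling in systems of this kind is thin. Check that the large, saturating shifts agree in the data at hand, and corroborate consequential rankings with a different experimental method.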